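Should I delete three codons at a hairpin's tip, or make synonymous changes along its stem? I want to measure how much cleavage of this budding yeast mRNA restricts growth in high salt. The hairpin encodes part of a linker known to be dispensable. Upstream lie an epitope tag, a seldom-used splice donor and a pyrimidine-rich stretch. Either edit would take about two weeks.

Best answer: Compare how much new sequence each option introduces. Every rewritten position is a chance to spell a signal for some other process, and if that process also removes the message, it masks the benefit of your edit.

A deletion makes one new join, whereas recoding makes several changes, each behind a donor and a tract that could support splicing. An accidental acceptor would probably divert transcripts into decay. You would see weaker growth and conclude that cleavage matters less than it does, although it had stopped entirely. Nobody knows how often this happens.

Since your linker is expendable, lead with the deletion. Synonymous changes preserve the protein, but they can swap a cleavage site for a 3′ splice site. Inspect both designs, including the deletion's join, for a newly adjacent pyrimidine, adenine and guanine. Confirm that the shortened protein works and that cutting has ceased. Run RT-PCR across the donor, edit and native acceptors, and sequence surprises.

If you can, build the recoded allele alongside it. Should it rescue less, knock out the donor. Recovery to the deletion's level, with little effect of the donor mutation alone, would point to added splicing. Report growth rates from the allele free of new junctions.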